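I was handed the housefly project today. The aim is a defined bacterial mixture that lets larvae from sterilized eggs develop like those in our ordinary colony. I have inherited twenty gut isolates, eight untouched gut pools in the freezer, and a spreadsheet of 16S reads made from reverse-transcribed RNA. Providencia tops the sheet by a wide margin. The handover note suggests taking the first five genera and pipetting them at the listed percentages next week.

Each number on that sheet reflects roughly the number of cells multiplied by their rRNA content. That content depends on taxon and growth state, whereas my pipette delivers cells. Providencia might be numerous, or merely rich in ribosomes, and it might not even lead a DNA profile. Copying the sheet could oversupply it and shortchange the rest. I cannot rely on the strains covering for one another, since a helpful set can become harmful at other ratios.

So my first and most important job is a DNA survey. I will put the frozen pools through a bead-beating soil kit and amplify V3–V4.

Next I will pair the dominant genera with our isolates. Each share is that member's mean relative abundance divided by the sum across chosen members. If the leader averaged 30% and my selection covered 75%, it would get 40%. Should its share land far beyond the range across pools, I will include more members.

For the total dose, I need plate counts from the medium our colony feeds on. I will grow each strain alone, adjust all to the same viable density in nutrient-free buffer, and use the shares as volume fractions.

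The test needs three groups: my mixture, the natural community and no bacteria. I will record survival and weight, with the dish as the replicate. Hatching can look normal under a harmful inoculum, so it will not do as a readout. Survival below the germ-free group would mean I am causing harm.

Finally, I will culture survivors' guts, because larvae may retain whatever imbalance I give them. If they fare poorly, I will cut the leader's share before swapping isolates.

DNA still counts dead cells and extra gene copies. The recipe evidence is thin and other labs' results are mixed, so I will trust this mixture only after those controls support it.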